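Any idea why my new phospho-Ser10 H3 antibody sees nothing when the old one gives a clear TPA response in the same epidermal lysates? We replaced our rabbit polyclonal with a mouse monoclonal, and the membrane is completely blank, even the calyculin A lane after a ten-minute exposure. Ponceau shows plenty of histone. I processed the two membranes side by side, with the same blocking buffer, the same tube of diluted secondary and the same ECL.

Your secondary is almost certainly the wrong species. The same tube detected your rabbit polyclonal, so it is presumably anti-rabbit and won't recognise the mouse monoclonal. You can rescue the membrane you already have.

1. Wash it three times for 5 minutes in TBST. There is no need to strip it.
2. Add anti-mouse HRP at about 1:5,000 for an hour at room temperature, checking that it covers the monoclonal's isotype.
3. Wash and develop, starting with short exposures because the calyculin A lane should be intense.

If it stays blank, spot 1 µL of the primary onto nitrocellulose, dry, block and probe with the anti-mouse. No spot points to the secondary. If the spot lights up, repeat the primary overnight at 4 °C in 5% BSA/TBST at the strongest recommended concentration. Also check the datasheet, since some clones are blocked by neighbouring K9 or K14 modifications, which matters because TPA-induced phosphorylation often accompanies acetylation. If even calyculin A remains negative, ask for a replacement and return to the polyclonal.

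If this is mouse epidermis, anti-mouse may pick up endogenous IgG at about 25 and 50 kDa, but H3 runs below both, at about 17 kDa.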